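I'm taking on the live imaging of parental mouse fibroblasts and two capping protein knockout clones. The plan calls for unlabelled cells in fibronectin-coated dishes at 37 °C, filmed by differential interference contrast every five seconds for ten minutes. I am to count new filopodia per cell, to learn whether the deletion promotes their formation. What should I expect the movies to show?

An actin reporter could distort protrusion, but these cells carry no label, so I can drop that concern.

I notice instead that all the cells will rest on the same support, and that my perturbation may change how they engage with it. An intervention with two opposing consequences can appear to do nothing when conditions favour the one that cancels the other.

Removing capping protein lets filaments keep growing, which should favour filopodia. On a sticky matrix it also yields abundant stress fibers and bigger, more numerous adhesions, probably tightening the membrane against those filaments. I should therefore expect no obvious surplus in the knockouts, and could wrongly infer that the deletion doesn't promote filopodia. Exact formation rates are harder to predict, since the evidence comes from still images.

The coating is what I need to vary. Fibronectin can mask this phenotype, whereas the same knockouts bear numerous filopodia on plain glass or poly-L-lysine. I'll add both kinds of dish, trying 0.01% poly-L-lysine for 30 minutes followed by water rinses, and seed every line sparsely on each in matched serum. Filming will start once all lines are attached and parental spreading is steady. I'll count only projections that grow outward, and compare each clone with its parental control on all three surfaces before deciding what the deletion does.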